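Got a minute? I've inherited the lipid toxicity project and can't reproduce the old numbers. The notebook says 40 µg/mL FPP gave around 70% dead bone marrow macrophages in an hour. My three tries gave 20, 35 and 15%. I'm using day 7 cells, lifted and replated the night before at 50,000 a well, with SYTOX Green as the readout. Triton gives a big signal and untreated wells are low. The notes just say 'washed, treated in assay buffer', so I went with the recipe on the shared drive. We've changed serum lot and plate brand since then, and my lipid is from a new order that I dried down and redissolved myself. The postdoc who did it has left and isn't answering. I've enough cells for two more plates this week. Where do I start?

Start with the buffer, since the shared recipe may not be the postdoc's. FPP killing needs calcium, but calcium can also precipitate the lipid, so adding it last may help. Albumin or residual serum can bind FPP too. Incomplete redissolving is my next suspect.

1. On plate one, wash twice without calcium and compare your buffer with HEPES saline containing glucose, without protein, phosphate or magnesium. Run the saline two ways, with 2 mM CaCl₂ present from the start or added 10 minutes after FPP. In all three, test your stock against undried or old FPP at 10, 40 and 80 µg/mL in triplicate, with matched vehicle and Triton controls. Read for two hours at 37°C and look for precipitate.
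2. On plate two, repeat the winning condition. If nothing worked, try 12,500 to 50,000 cells per well, in both plate brands if available.

Image with Hoechst too, since percentage of Triton signal may differ from counted deaths. If both plates fail, test the serum lot during your next differentiation.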